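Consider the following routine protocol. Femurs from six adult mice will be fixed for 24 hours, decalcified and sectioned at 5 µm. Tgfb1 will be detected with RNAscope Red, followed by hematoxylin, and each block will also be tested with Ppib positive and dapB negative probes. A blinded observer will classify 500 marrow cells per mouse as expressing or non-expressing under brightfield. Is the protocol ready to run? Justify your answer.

Model answer: RNA loss during bone processing is the familiar objection, but Ppib testing of every block already provides for it.

Less well protected is the step that equates "nothing seen" with "nothing there" in a dense, deeply coloured specimen. Detection depends on contrast as well as on the amount of label. Where contrast is poor, only the strongest sources register, and the errors run consistently towards false negatives. Blinding cannot help, because every observer faces the same obstruction.

The obstruction here is the counterstain. Most marrow cells have scant cytoplasm, so their red dots lie on or between dark nuclei. Megakaryocytes, being large and strongly expressing, stand out regardless. The protocol would probably underestimate the positive fraction and portray a widespread transcript as largely confined to one cell type. The size of that error has not been well measured.

The staining can therefore go ahead, but the scoring needs revision. Because the red product is fluorescent, every scored field should also be imaged through a TRITC/Cy3 filter, at an exposure sufficient for weak dots. The observer should identify cells in brightfield and count dots on the overlaid fluorescence image, distrusting diffuse signal or signal that also appears in green. Intensity, size and dots-per-cell thresholds should come from dapB at identical settings, for example so that under 1% of its cells qualify. Only cells below threshold in fluorescence, in blocks with good Ppib signal, should be recorded as "not detected".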